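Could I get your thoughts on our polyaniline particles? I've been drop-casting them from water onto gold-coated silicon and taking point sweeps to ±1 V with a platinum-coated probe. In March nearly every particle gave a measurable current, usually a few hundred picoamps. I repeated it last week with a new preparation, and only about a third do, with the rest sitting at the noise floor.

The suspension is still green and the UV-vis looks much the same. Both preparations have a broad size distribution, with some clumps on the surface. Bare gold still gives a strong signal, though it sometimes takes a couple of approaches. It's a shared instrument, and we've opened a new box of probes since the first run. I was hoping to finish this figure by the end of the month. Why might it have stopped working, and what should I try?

My first suspect is the probe contact, since bare gold should conduct on the first approach. Polyaniline readily fouls tips, and the new box may need a different setpoint for the same force. Calibrate a fresh probe, ideally from the old box, start around 5 to 10 nN, and locate particles in tapping mode. Check gold before and after every few particles, discarding readings where it fails.

The quickest way to separate probe from sample is to measure your March sample and the new one with the same tip. If both are poor, suspect the probe or changed settings, though the old sample may have aged.

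If only the new one is poor, partial dedoping is likeliest. Washing or diluting in neutral water can lower conductivity considerably while the suspension still looks green. Hold the sample over 1 M HCl for several minutes and remeasure, or recast from 10 mM HCl. Record humidity too, because drier polyaniline conducts less.

Otherwise, suspect residual stabiliser or poor contact within clumps. Wash twice more in dilute acid, sonicate briefly, cast more thinly and compare isolated particles of similar height.

Check heights in both runs too. Below about 20 nm, leakage to the gold can mimic conduction, so smaller particles could have inflated March's count. Some setups leak far less, so if yours are that small, check with insulating and gold particles of similar heights and count only heights where the two differ clearly.

If it remains patchy, make a fresh batch and check a dried film's resistance first. For the figure, report the conducting fraction for each preparation alongside current against height.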